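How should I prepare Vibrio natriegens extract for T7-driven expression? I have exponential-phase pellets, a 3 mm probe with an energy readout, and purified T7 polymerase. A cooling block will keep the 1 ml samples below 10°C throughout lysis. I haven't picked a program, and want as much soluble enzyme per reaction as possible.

Most people would warn about overheating, but your block handles that. Think instead about how hard to lyse, since any step that frees a delicate product can start to spoil it when pushed. Thawing frozen shrimp digestive gland already frees its nuclei, and added detergent can ruin them, probably by attacking them directly.

Here, sonicating for maximum breakage could leave weak extract and make your organism look unsuitable. That is only a suspicion, drawn from E. coli. BL21 Star (DE3) extract can be frozen directly after about 540 J/ml, but after about 1,070 J/ml it loses activity that a warm incubation, called run-off, helps recover.

So settle both steps together. Try 270, 540 and 1,070 J/ml as starting points, clarify, and split each supernatant. Freeze half, and give the rest an hour at 37°C and another spin. Assay your own enzyme in triplicate, and keep the best pairing.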